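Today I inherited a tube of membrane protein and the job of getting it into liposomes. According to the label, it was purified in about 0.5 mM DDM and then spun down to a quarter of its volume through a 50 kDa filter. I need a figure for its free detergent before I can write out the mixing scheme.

My instinct is to multiply by four, since the micelles weigh around 70 kDa, but that comparison doesn't predict retention. I need to ask which filter was used. Polyethersulfone at this cutoff lets dilute DDM through, while regenerated cellulose holds much of it back. In final = initial × [1 + cf × (n − 1)], my fold concentration n is four, and the retained share cf is roughly zero or 0.6, respectively. That means 0.5 or about 1.4 mM. Those factors are thinly supported, so I'll spin and assay buffer using the same device and starting concentration.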